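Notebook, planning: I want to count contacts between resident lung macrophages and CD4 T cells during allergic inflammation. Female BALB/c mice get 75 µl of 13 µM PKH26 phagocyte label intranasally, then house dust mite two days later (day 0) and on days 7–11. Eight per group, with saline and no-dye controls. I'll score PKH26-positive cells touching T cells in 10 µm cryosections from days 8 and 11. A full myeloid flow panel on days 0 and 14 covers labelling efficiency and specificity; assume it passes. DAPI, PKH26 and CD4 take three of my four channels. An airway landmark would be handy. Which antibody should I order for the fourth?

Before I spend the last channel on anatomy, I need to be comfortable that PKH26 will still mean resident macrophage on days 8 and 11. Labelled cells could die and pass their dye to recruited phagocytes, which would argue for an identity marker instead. Would my flow panels catch that? Day 0 precedes the inflammation, and day 14 comes three days after the last challenge. The dye is durable, but a cell that swallows it can die or leave the lung, so both panels could pass while the wrong cells are red on the days I cut sections. Dendritic cells are the main worry, since they eat dying cells and then migrate to the lymph node. They also seek out CD4 T cells, so even a few could supply many of my contacts. That would look like an effect of allergen, and neither saline nor no-dye mice would expose it.

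I can't tell how much uptake there will be, but the risk falls directly on what I'm counting. The fourth channel has to separate macrophages from dendritic cells, which rules out CD11c. CD64 is on both alveolar and interstitial macrophages and is low on most dendritic cells, and as a surface target it needs no detergent that might strip the dye.

I'll order anti-CD64 in Alexa Fluor 647 and count contacts only for PKH26-positive, CD64-bright cells, finding airways from their nuclei in DAPI. I'll also run the flow panel on a few labelled, mite-exposed mice on days 8 and 11, gating dendritic cells explicitly.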